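A wounded cochlea can brighten for about a minute under a two-photon microscope with no calcium indicator present, probably because shrinking cells alter its optics. I note that real calcium responses last about as long, so the tissue's contribution can make them look larger.

My other reading concerned S-nitrosoglutathione, whose breakdown is followed by falling ultraviolet absorbance. With a thiol and enough selenite, later products absorb at that wavelength and pass for surviving reactant. Both measurements include a contributor that nobody meant to measure.

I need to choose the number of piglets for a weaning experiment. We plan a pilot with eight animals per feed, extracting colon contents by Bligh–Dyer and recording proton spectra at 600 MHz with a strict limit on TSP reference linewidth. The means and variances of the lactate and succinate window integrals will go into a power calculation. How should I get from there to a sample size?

That calculation treats each window as belonging to one substance. Wherever other material overlaps a target, its variation enters the statistics too. Here, extract residue would stand in for the glowing tissue and the late products. It would raise the means and could distort both scatter and effect size, leaving me with the wrong number of animals.

Fecal Bligh–Dyer extracts can carry uneven, broad background at 1–5 ppm that inflates integrals despite narrow lines. For piglet colon contents that is a suspicion, so I'll overlay equally scaled spectra and look for fanning baselines. I'll also put matched aliquots through ten-times-rinsed 3 kDa filters (14,000 × g, 30 minutes, 4 °C). If their baselines are lower and tighter, I'll use ultrafiltration throughout and calculate the sample size from filtered material.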